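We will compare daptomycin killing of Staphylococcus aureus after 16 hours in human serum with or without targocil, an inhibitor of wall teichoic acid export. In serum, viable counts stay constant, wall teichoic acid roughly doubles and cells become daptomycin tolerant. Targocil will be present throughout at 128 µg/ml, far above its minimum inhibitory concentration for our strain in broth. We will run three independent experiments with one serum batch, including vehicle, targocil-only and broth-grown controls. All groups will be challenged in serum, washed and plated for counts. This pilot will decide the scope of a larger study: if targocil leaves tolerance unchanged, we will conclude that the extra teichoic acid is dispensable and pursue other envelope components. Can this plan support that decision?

If the extra teichoic acid really is dispensable, you would expect targocil to stop it accumulating while the cells survive daptomycin just as well. But suppose it is essential for tolerance. Could you still get those same counts?

Targocil killing cells by itself would muddy things, but your targocil-only group would show that. Serum binding of daptomycin is shared across groups, since all are challenged in serum, and the broth-grown cells will show whether the challenge kills. Washing deals with most drug carryover, and one serum batch limits generality without spoiling the comparison.

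That leaves whether targocil actually works during those 16 hours. The dose sounds overwhelming, but the inhibitory concentration comes from growing cells in broth. Targocil is hydrophobic, so serum proteins may bind much of it, and its solubility may limit what is available. If 99 percent were bound, you would have only about 1.3 µg/ml free. I don't know the real fraction, but nothing here rules out losing your margin. Nor does stopping growth tell us how completely export is blocked in non-dividing cells.

Would any control reveal that failure? Counts already stay constant in serum, so the targocil-only group could look identical whether the drug worked or did nothing. Activity in broth wouldn't settle it either. Teichoic acid could therefore double as usual, tolerance would persist, and you would abandon the very component responsible, with all three experiments in agreement.

So the plan can't yet support that decision. Run it with one addition: measure wall-bound teichoic acid per cell at the start and after 16 hours in serum with vehicle or targocil, using the assay that showed the doubling. Move on to other envelope components only if targocil holds it near the starting level and tolerance persists. If it still accumulates, its role remains untested.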